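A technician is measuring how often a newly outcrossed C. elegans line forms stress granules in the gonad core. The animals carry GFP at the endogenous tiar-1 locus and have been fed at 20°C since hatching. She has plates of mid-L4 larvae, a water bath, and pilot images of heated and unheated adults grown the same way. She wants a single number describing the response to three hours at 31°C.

A hasty count of every gonad containing bright spots would overstate the response, because P granules surround germ cell nuclei even without stress. The right number follows from how an animal comes to be scored positive.

Suppose a fraction b of animals have large core granules without heating. Of the remaining 1 − b, heat induces them in a fraction r. The positive fraction after heating is then h = b + (1 − b)r, which gives r = (h − b)/(1 − b). When b is near zero, r is simply h.

This number reflects the line's normal response only if its upbringing has not suppressed that response. Growth at 24°C largely prevents big core granules while sparing oocyte granules and heat-shock reporter induction. These larvae have lived at 20°C since hatching, so that concern does not apply, and she can use the ordinary procedure.

1. Pick the mid-L4 larvae onto seeded plates and leave them at 20°C for another 18–20 hours.
2. Use the pilot images to fix the size cutoffs before looking at any new animals.
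3. Seal the plates and put half in the 31°C bath for three hours. Leave the others at 20°C.
4. Image straight away. Granules dissolve over roughly four hours of recovery, so a delay lowers h.
5. Assign each core to the large, small or no-granule class, ignoring perinuclear P granules. Keep a separate tally for oocytes, whose granules have different requirements.
6. Divide the number of animals with large core granules by the number scored in each group to obtain h and b. Calculate r and report it with the counts.

A normally responding line should give an h of roughly nine in ten and a b of no more than about one in twenty. She can take her result at face value, with no change to how she grows the worms.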